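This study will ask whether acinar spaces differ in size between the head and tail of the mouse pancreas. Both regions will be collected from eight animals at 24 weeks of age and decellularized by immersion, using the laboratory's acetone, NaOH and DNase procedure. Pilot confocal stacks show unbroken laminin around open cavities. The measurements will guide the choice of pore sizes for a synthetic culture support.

Cavity size is meaningful only if the matrix keeps its shape during extraction. This is a particular concern in embryonic and newborn pancreas, where immature matrix can collapse as the cells leave and a brief EDC crosslink of the intact organ is needed first. At 24 weeks the matrix is mature. The standard preparation will therefore be used without crosslinking.

1. Head and tail samples will be cut to similar sizes. An adjacent piece of each will be fixed as a native reference.
2. Both regions from each animal will be processed in the same batch, with agitation. They will be defatted in acetone, held in NaOH just until transparent, and digested with DNase I at 37°C, with thorough water rinses after each treatment. Clearing times will be recorded.
3. Scaffolds will be washed for three days in PBS containing antibiotics.
4. Cell removal will be assessed by staining for nuclei, cytoplasm and E-cadherin. Samples with residual cells or dissection tears will be excluded before measurement, and all exclusions will be reported.
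5. Scaffolds and reference pieces will be stained for laminin and collagen IV, mounted in the same medium with spacers, and imaged at the same voxel size. Fields will be chosen systematically from a random starting point.
6. An analyst unaware of the region will outline acinar basement membranes and calculate each enclosed volume, V. Equivalent diameter will be the cube root of 6V/π.
7. The median diameter will be calculated for each region of each mouse. The primary result will be the mean within-animal difference between tail and head, with a 95% confidence interval based on the paired t method. The mouse will be the unit of replication.
8. The calculation will be repeated on the native pieces, so that any ordinary swelling or shrinkage can be allowed for when pore sizes are chosen.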